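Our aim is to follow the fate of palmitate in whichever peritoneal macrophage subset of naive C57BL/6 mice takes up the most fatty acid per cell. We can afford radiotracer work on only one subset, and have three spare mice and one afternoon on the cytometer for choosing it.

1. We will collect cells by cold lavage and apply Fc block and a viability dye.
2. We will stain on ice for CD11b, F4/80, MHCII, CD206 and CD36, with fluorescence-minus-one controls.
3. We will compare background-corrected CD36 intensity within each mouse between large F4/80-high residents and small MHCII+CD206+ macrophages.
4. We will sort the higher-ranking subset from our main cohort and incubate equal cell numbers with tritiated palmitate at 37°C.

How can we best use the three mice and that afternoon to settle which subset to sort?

The choice rests on fatty acid uptake per cell, but step 3 ranks the subsets by surface CD36. That is a reasonable guide in muscle or fat, where moving CD36 to the membrane helps control uptake. I am much less sure of it across two macrophage populations of different origin and size. Here CD36 also serves as a scavenger receptor for oxidized lipids and dying cells, while palmitate can enter without it and is trapped by acyl-CoA synthetases. The large residents could take up more through greater membrane area and metabolic capacity even if the small cells stain more brightly.

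The staining itself looks sound to me. Fc block and the viability dye deal with the main sources of nonspecific signal, fluorescence-minus-one controls account for the residents' higher autofluorescence, and comparing within mice removes much of the animal variation. But these only make the CD36 measurement more accurate. Three mice could agree perfectly and still send the tracer to the wrong subset.

The same cells and afternoon can give a much closer measurement with fluorescent palmitate. Its dye alters how it is metabolized, so I would not trust it for fate, but a short pulse should rank uptake reasonably well. The scarcity of small macrophages is unlikely to prevent this, since a naive lavage should supply enough events for a median without sorting. Nor would I correct for cell size, because uptake per cell is what you want.

I would replace step 3 with an uptake assay. Keep each mouse's lavage separate, and give the mixed cells about 1 µM BODIPY FL C16 on fatty acid free albumin for roughly 5 and 15 minutes at 37°C, in low-binding tubes. Stop with cold albumin-containing buffer, then stain on ice for viability and subset markers, leaving the green channel free. Include a matched aliquot given the probe on ice, and subtract its median within each subset to remove autofluorescence and surface binding.

Sort the subset with the higher corrected uptake across the three mice. If they disagree or the gap is small, take the large residents, which will give far more cells for the tracer work.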